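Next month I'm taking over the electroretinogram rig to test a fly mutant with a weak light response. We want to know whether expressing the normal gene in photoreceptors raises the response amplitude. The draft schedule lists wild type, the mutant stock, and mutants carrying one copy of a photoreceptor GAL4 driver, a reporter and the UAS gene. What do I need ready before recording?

First I need mutants carrying the same single driver chromosome and reporter as the rescue flies, but no UAS gene. A driver chromosome can change the severity of a mutant by itself, and measuring voltage gives me no protection against that. Should ours weaken the response while the gene strengthens it, the rescue flies could look just like the mutant stock.

I'll add that genotype to every recording session, subtract its mean amplitude from the rescue group's, and report the difference, with a confidence interval, as the rescue.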